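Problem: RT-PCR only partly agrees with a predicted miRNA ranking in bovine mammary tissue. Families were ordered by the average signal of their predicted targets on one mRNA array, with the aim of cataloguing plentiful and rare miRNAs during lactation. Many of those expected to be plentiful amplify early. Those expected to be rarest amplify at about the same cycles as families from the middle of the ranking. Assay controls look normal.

Within one profile, target expression tracks miRNA abundance in one direction only. Lowered targets point to a plentiful miRNA, but raised targets do not mark a miRNA as detectably rarer than unshifted targets do. Probably many miRNAs in the middle of your ranking are already too scarce to repress anything measurably. Your PCR may therefore be sound.

To fix the catalogue, proceed as follows.

1. Remove the "rare" label. Merge raised and unshifted families under "no detected repression". This is the essential correction.
2. Retain genes called present, or those above the median signal if you lack calls.
3. Assign conserved seed-match targets, such as those from TargetScan, and retain seed families with over 50 expressed targets.
4. Pool all expressed predicted targets as the reference.
5. Ask whether each family's log signals fall below the reference, using one-sided Wilcoxon rank sum and Welch tests.
6. Compute the ranked ratio, which is the number of targets under the reference median divided by the number over it.
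7. Shortlist families backed by at least two of the three measures. Use p < 0.1 for each test, and take about as many top ratios as the tests select.
8. Rerun with random target sets and an independent mammary profile to see what arises by chance and what repeats.

To confirm the diagnosis, compare PCR values for the lowered and raised groups separately against the unshifted group. An overall correlation could come wholly from the lowered group. Compare the groups' 3′UTRs too. Raised sets tend to have longer, GC-poorer ones, which may contribute to their signal, although that cause is unproven.

Some mismatches will remain, since this screen is only modestly accurate, cannot distinguish family members and misses purely translational repression. It rests on mouse and human tissue, so your PCR comparison is also the check that it carries over to cattle.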